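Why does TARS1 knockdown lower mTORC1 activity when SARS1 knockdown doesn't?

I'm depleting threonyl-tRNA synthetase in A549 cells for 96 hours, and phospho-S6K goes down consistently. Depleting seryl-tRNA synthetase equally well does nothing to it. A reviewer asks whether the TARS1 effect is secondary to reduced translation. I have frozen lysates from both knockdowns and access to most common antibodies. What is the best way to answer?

Most people would first reprobe those lysates for phospho-eIF2α and a short-lived protein such as REDD1. Unfortunately, both can stay flat when prolonged synthetase depletion has removed well over half of protein synthesis. The first reports just one inhibitory mechanism, the second depends on degradation as well as production, and equal protein loading conceals proteome-wide losses. The evidence covers very few enzymes and does not predict your deficit, so plate fresh cells.

1. Measure synthesis in both knockdowns at 96 hours. This matters most. Add [³⁵S]methionine/cysteine for two hours in medium replete with nutrients and serum, then count acid-precipitable radioactivity. Include non-targeting siRNA, plus background wells given 100 µM cycloheximide 30 minutes before the label.

2. Normalize to cell number or protein. Relative synthesis is (knockdown − background)/(non-targeting − background).

3. Compare the two enzymes. Equal depletion can have very different effects on translation. If SARS1 knockdown spares synthesis, its normal signaling is no evidence that TARS1 is special.

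4. Deplete mTOR and label those cells too. Since mTORC1 promotes translation, this estimates how much of the decline could follow from your phenotype.

5. If synthesis is down, titrate cycloheximide to give inhibition on either side of the TARS1 value. Maintain it for the entire 96 hours, replacing drug and medium every day. An hour of treatment cannot stand in for four days. Confirm with lactimidomycin, which acts differently.

6. Report phospho-S6K, total S6K and their ratio. Prolonged cycloheximide can lower the total while raising the phosphorylated fraction, so the phospho band alone can mislead.

If matched inhibition reproduces the effect, tell the reviewer that reduced translation could explain it. If it doesn't, a general slowdown is an unlikely cause, leaving both selective loss of a regulator and a non-translational role open. If you cannot do the labeling, state that synthesis was not measured, and don't describe a severe defect as unlikely.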